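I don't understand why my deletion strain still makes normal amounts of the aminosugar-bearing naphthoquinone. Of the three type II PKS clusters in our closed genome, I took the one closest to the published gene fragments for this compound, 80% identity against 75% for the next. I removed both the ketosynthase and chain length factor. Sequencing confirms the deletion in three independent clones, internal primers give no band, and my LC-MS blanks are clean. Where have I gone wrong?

You have most likely made a good deletion in the wrong cluster. Type II core genes reflect ancestry more than final structure, so 80% against 75% on fragments hardly distinguishes clusters, and the real producer can score lower on every one. An unchanged titre suggests that the genes you removed contribute little or nothing.

Run the genome through antiSMASH and compare all three clusters by their tailoring genes. Yours should have a glycosyltransferase and aminosugar genes, typically an NDP-hexose 4,6-dehydratase and a DegT-family aminotransferase, plus an N-methyltransferase if the sugar is N-methylated. If a weaker match has these and a complete minimal PKS, provisionally assign it the whole molecule, backbone included, even without a database hit to a related naphthoquinone. This clue does not always hold, so check it with the deletion below. Search beyond the predicted boundaries too, because sugar genes can lie elsewhere. One cluster may be a whiE-like spore pigment locus, which you can set aside.

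If that leaves any doubt, run RT-qPCR on the two remaining ketosynthases just as production starts. Then delete the ketosynthase and chain length factor from the better candidate, in both the wild type and your existing mutant. Doing these in parallel also tests the less likely explanation, that two minimal PKSs can supply the same backbone. Loss of product in the new single mutant identifies the cluster, whereas loss only in the double means redundancy. Confirm by complementation, or move to the third cluster if both still produce.

Keep your current strain, as it may be a cleaner production background.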